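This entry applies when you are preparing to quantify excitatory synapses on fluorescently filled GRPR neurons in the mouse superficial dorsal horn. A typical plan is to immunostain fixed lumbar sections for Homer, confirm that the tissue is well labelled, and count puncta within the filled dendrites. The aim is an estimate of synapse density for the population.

**Problem:** Expect very faint Homer at many synapses on these cells, and almost none at some. An undercount is likely.

**Misleading checks:** Synapses on adjacent cells usually stain more strongly, and Homer1 mRNA in GRPR neurons is not reduced. Neither good overall staining nor normal transcript levels validates the count.

**Alternative:** Cre-dependent PSD95-tagRFP labels most spines and exposes sites that Homer scarcely shows. A numerical comparison with Homer is still lacking, and overexpression may affect synapses, so include animals given the fill alone.

**Action:**

1. Inject GRPR-CreERT2 mice intraspinally with AAV9.flex.PSD95-tagRFP (4.95 × 10⁹ gene copies) plus AAV8.flex.GFP (2.58 × 10⁸ gene copies), in 300 nl per site.
2. After four to five days, administer 3 mg tamoxifen intraperitoneally, once or twice. Allow two weeks before fixing.
3. Exclude dendrites lacking either construct.
4. Count red puncta in green spines and shafts without viewing the presynaptic channel.
5. Verify apposition to glutamatergic boutons, check spine density against the fill-only animals, and report the tagRFP density.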